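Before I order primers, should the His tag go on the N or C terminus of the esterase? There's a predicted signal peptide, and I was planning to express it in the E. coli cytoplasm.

Put it on the C terminus, and leave the signal peptide out of the construct. Left on, the signal can send the protein for export or make it insoluble, and any tag ahead of it would be lost on cleavage. A C-terminal tag also selects for full-length protein.

Find the cleavage site with SignalP 6.0, and design the forward primer to put a start codon just before the mature sequence. Check that boundary against an AlphaFold model so that you don't trim into the first strand or helix. If it is predicted to be a lipoprotein, drop the lipidated cysteine as well. NdeI and XhoI in pET-21 or pET-22 is an easy route, provided neither cuts your gene. NdeI supplies the start codon and removes the pelB leader from pET-22. Omit the native stop codon and check that the tag is in frame.

Use the same model to look at the C terminus. If it is buried, near the active site or at a dimer interface, put a TEV-cleavable His tag on the N terminus of the mature protein instead. That is also the better choice if you want the tag off for crystallography. I'd order primers for both now, remembering the stop codon in the N-terminal version, since the extra pair costs much less than a lost week.

Look for likely disulfides too, because secreted esterases often have them and they form poorly in the ordinary cytoplasm. With none, start in BL21(DE3), inducing with 0.1–0.2 mM IPTG at an OD600 of about 0.6 and growing overnight at 18 °C. If there are some, use SHuffle T7, and fall back on periplasmic expression with a pelB leader and the C-terminal tag.

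You can compare constructs before purifying by assaying cleared lysates with p-nitrophenyl acetate or butyrate at 405 nm, against an empty-vector control. Leave PMSF out of the lysis buffer, as it can inactivate serine esterases, and desalt before assaying column fractions, because imidazole hydrolyses these substrates by itself.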